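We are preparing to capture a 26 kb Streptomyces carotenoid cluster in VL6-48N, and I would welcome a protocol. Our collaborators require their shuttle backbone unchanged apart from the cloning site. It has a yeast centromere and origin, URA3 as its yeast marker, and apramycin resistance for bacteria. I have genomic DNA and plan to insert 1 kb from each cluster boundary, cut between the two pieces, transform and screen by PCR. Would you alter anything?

Your plan is the right one for this backbone. Some Streptomyces clusters give mostly empty vector with plain long arms, and the usual remedy is to put a whole ADH1 promoter–URA3 cassette between the arms and plate on 5-FOA. That depends on a correct clone losing its only copy of URA3.

In your plasmid, URA3 is the sole yeast selection marker and lies in the backbone you must retain. Every correct clone will keep it, so 5-FOA would kill the very cells you want, with or without an added cassette. Use long arms and screening, which are sufficient for some clusters.

1. Pick a restriction digest that leaves the cluster and both boundary regions on one genomic fragment, and digest your DNA with it.

2. Amplify about 1 kb from each boundary. Insert the two arms at the cloning site in their genomic order and orientation, with a unique restriction site between them.

3. Linearize at that site and check on a gel that the digestion is complete. Uncut plasmid transforms yeast well and would add empty colonies.

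4. Prepare VL6-48N spheroplasts and transform them with the linear vector and the genomic digest together.

5. Plate on medium lacking uracil, with no 5-FOA. This selects for cells carrying the backbone, whether or not it contains the cluster.

6. Expect empty vector among the colonies, possibly a large majority, and do not judge success by their number. Patch them onto fresh selective plates and screen by PCR for the middle of the cluster.

7. Test the positives for both ends, so that partial captures are excluded.

Recover the plasmid from a colony positive at all three positions and send that construct to your collaborators.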